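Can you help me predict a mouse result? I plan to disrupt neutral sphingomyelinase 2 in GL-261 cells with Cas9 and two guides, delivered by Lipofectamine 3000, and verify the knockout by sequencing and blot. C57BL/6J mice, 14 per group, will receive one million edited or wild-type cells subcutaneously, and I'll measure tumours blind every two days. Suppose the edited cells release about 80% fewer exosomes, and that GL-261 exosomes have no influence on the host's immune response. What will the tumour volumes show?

With an immune effect of the exosomes excluded, any difference between your groups would have to come from something else that editing changed.

Cas9 methods were largely developed in cultured cells, where carrying a bacterial protein costs little. Your cells are going into immunocompetent mice, so the comparison relies on their carrying no new antigens. Stably expressed Cas9 or a selection marker can slow a syngeneic tumour or get it rejected. However, lipofection is normally transient, and the editing machinery should be diluted away during the weeks of expansion and verification. This would matter mainly if you kept the cells under prolonged selection for an integrated construct, which you haven't described. Adding Cas9 to your blot would confirm that it has gone.

The comparison also relies on the edited cells growing normally, since slower division could look like immune control. Over roughly six doublings, a 10% fall in growth rate would leave tumours about a third smaller, so a fairly modest defect could show. But neutral sphingomyelinase 2 is not generally required for proliferation, and the ceramide it makes tends to restrain growth, so there is little reason to expect such a defect. An unrepresentative clone is a more plausible source, and you can avoid that by using an edited pool or several clones and comparing growth curves before injection.

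I would expect the two groups to form tumours at similar rates and follow overlapping volume curves, with the usual scatter between mice and no consistent difference. Under your assumption, releasing 80% fewer exosomes gives the host no immune advantage, and nothing in the plan makes another large effect likely.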